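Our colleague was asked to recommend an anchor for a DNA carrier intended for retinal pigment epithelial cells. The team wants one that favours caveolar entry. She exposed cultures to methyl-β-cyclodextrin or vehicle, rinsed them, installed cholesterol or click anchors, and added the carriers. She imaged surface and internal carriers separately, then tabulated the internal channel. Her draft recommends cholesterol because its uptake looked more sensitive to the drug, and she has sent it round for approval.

The recommendation should wait until the surface images have been measured. Giving an inhibitor first can leave fewer carriers attached with either anchor, so both channels are likely to be down. Cyclodextrin removes membrane cholesterol and may particularly disrupt cholesterol anchoring. Her table could therefore be selecting the more easily disturbed tether while saying little about caveolae.

For each anchor, she should calculate two treated-to-vehicle ratios from background-corrected intensities per cell, one for the surface and one for the interior. If they have dropped together, attachment loss remains a sufficient explanation. A much deeper internal drop suggests an additional effect on entry.

Dividing one ratio by the other gives only a rough correction, because halving binding need not halve uptake. She should vary the carrier dose in vehicle cultures and ask whether treated cells take up less at a matched surface signal.

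Why binding falls is unsettled, and a fluorescent complementary strand would show whether her anchor loading changed. Even a real entry defect would need more specific evidence, such as caveolin depletion, to justify the choice.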